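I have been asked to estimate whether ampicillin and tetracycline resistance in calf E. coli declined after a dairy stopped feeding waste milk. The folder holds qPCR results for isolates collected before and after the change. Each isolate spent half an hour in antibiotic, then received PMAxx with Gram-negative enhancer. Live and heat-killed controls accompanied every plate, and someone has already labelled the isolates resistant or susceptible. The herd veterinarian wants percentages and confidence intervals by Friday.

My percentages depend on those labels, and I cannot yet trust the ampicillin ones. After that drug, the enhancer can let dye silence resistant cells too. Resistance would then look scarce in both periods, hiding any real decline. The plate controls would still pass, because neither contains living, drug-stressed cells.

I will relabel the ampicillin negatives as indeterminate. Then I will test a known resistant and a known susceptible strain, with and without each antibiotic, under no dye, PMAxx alone and PMAxx plus 1× enhancer. Using ΔCt = Ct with dye − Ct without dye, I want the condition where the exposed resistant strain resembles live cells and the susceptible strain shifts well upward.

That will probably mean no enhancer for ampicillin. Tetracycline probably needs it, or susceptible isolates would inflate my resistance count. This pattern has little strain coverage behind it, so our own comparison must decide.

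I will calculate prevalence only after retesting, with both exposed strains on each plate and broth microdilution to confirm. A confidence interval cannot repair mislabelled isolates.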